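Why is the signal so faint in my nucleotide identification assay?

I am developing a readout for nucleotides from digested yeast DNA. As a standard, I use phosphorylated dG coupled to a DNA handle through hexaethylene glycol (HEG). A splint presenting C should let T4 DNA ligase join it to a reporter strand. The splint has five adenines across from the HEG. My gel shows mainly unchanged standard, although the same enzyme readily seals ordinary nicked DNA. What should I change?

Most people would first add enzyme or leave the tube overnight, but neither fixes the likely problem. Five stacked adenines span about 28 Å, and HEG usually reaches only about 19 Å. Your splint is probably holding the dG away from the end it needs to meet. The nicked control has no such gap to cross.

Replace those adenines with two thymidines. Two bases span about 19 Å, so they suit the tether. If your layout requires five, make them all thymidines and allow up to 20 hours. They seem to loop out where adenines stay stacked. That picture comes from yields and geometry in one model junction, so compare the redesigned splint directly with your present one.

For the comparison, use 3.3 µM standard, 4 µM ligase, 1.25 equivalents each of splint and reporter, and at most 33 µM ATP. Follow product over time and include a mismatched splint. Before identifying unknowns, calibrate all four bases, because their efficiencies differ and tethered dT can also ligate opposite G.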